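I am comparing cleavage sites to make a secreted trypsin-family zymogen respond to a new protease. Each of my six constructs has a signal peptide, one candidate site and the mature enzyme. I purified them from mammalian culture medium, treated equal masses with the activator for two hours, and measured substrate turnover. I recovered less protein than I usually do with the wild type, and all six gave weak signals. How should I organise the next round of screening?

What stands out is that yield and activity per milligram are both low, in constructs that all lack an acidic propeptide. That points to the shared scaffold. Without this segment, expect poorer expression and anything from a severalfold loss of activity to no detectable activity, even with a good site. Matching protein mass does not match the amount of activatable zymogen, so screening more sites in the same backbone could mislead you again.

1. Rebuild your existing candidates as signal peptide, trypsinogen's acidic enterokinase-cleavable propeptide, candidate site and mature enzyme. If the enzyme is trypsin, keep its whole native propeptide. If it is a relative, borrow the acidic segment.
2. Position each site so that cleavage leaves the exact mature N-terminus, releasing everything upstream. Put any tag at the C-terminus.
3. Produce the old and new versions in parallel. Tabulate yield and activity per milligram separately, and reject no site until you have this comparison.
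4. Replace the fixed two hours with a time course, with and without activator. Reaching a plateau can take a few hours or about a day, depending on the enzyme. Activated enzymes of this family can last for weeks, so do not presume self-digestion.
5. At the plateau, calculate the signal window as activated Vmax divided by untreated Vmax, and check that Km is similar. Use the window, activity and yield to choose a site.
6. Check by immunoblot that the propeptide is removed, and verify the junction by N-terminal sequencing.
7. Challenge the best constructs with other proteases in your samples. Enterokinase can still activate this design, which rules it out wherever that enzyme is present. Check also whether serum inhibits your activator.

The segment may help folding or site presentation, but the mechanism is unmeasured and the evidence covers few constructs. Your paired comparison will show how much it matters for your enzyme.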